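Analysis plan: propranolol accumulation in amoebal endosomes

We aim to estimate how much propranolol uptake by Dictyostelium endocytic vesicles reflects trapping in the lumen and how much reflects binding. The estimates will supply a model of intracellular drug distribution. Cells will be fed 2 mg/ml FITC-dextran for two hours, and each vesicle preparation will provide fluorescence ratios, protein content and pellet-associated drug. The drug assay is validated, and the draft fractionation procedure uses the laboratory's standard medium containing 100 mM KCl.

The trapping estimate depends on vesicles retaining their acidity, so we will replace the draft medium. Monovalent ions beyond about 25 mM can aggregate these vesicles and raise their pH, probably through cation-proton exchange while the pump is idle. Binding would then appear to dominate uptake. Later ATP addition cannot be relied on to repair this.

1. We will prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Titrating to pH 7.3 with Tris keeps potassium plus sodium at 18 mM. Drug dilutions will contain the same sucrose concentration.

2. Because support for the salt limit is thin and varies between laboratories, we will first check pH and clumping across osmotically matched KCl concentrations.

3. Exponentially growing cells will rest in five volumes of buffer on ice for five minutes before two passes through a 5 µm polycarbonate filter.

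4. Lysates will be cleared at 4 °C at 1,000×g for five minutes, 2,000×g for ten and 4,000×g for ten. Vesicles will be pelleted at 20,000×g for ten minutes, without further purification.

5. Pellets will be resuspended in buffer with 1 mM ATP and 10 mg/ml BSA. Uptake and pH will be measured promptly, with and without 2 µM nigericin. Free drug will also be measured, since albumin binds propranolol.

6. We will calibrate the 494/450 nm excitation ratio, at 518 nm emission, against pH standards. Drug-free vesicles should lie roughly one unit below the buffer. Preparations unresponsive to nigericin will be repeated.

7. With U denoting uptake per milligram of vesicle protein at matched free drug, the trapped fraction will be (U untreated − U nigericin)/U untreated. The remainder represents binding and gradient-independent content. Only estimates from demonstrably acidic preparations will enter the model, each accompanied by its measured pH.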